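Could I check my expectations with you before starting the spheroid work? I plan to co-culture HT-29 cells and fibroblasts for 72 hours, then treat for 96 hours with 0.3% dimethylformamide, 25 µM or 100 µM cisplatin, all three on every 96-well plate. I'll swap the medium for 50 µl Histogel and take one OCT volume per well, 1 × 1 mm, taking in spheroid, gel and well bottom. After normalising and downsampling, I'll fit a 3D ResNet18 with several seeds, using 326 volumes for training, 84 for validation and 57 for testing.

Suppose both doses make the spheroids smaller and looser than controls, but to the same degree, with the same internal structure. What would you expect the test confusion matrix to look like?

I'd expect controls to be classified almost perfectly and the two doses to be confused with each other. With roughly 19 test volumes per class, that means about 19 correct controls and each dose split roughly evenly between the two cisplatin columns, for about 67% accuracy overall. Individual seeds may favour either dose.

Could the network separate the doses from the gel or well bottom instead? That would need the background to track dose, but every plate carries all three conditions, and the treatment medium is replaced with the same gel before imaging. Size and looseness therefore identify treatment, while nothing substantial distinguishes 25 from 100 µM.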